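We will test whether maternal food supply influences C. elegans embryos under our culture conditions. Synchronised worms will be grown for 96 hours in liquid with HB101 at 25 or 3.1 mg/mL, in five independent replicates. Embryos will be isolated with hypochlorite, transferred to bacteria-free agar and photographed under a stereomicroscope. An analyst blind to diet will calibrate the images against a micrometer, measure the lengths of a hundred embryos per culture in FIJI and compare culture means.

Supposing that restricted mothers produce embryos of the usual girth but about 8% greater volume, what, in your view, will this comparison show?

The comparison should show that embryos from restricted mothers are about 8% longer. For a typical embryo of roughly 50 µm, that is an increase of about 4 µm, which this design should detect.

An embryo is approximately an ellipsoid, so its volume is proportional to length multiplied by width squared. Length would be a less sensitive readout if the extra volume were spread across all three dimensions, since each would grow by only about 2.6%. Here girth is unchanged, so the whole increase appears along the axis being measured.

A difference of 4 µm is measurable in calibrated stereomicroscope images taken at high zoom. If natural variation and measurement error together give a standard deviation of roughly 3 to 4 µm, a hundred embryos will fix each culture mean with a standard error of about 0.3 to 0.4 µm. Variation between cultures will then probably set the precision, and five replicates should suffice unless cultures on the same diet differ by several micrometres. Comparing culture means correctly treats the culture as the experimental unit, and blinding guards against biased placement of the endpoints.

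The eggshell also fixes the outer dimensions soon after fertilisation, so differences in embryonic stage should have little effect, and both groups receive the same hypochlorite treatment. Expect clearly higher mean lengths in the 3.1 mg/mL cultures, roughly 54 µm against 50 µm.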